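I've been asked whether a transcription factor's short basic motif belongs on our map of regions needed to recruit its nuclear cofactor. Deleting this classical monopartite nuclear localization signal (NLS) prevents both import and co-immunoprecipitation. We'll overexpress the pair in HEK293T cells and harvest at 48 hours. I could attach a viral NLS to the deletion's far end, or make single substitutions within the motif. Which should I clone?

The first option takes a part away, supplies a similar one, and records only whether the end result returns. If the result can be reached in two ways, that readout won't tell me which was used. Mice with poor coordination can crawl along a balance beam about as fast as healthy mice walk it, so a stopwatch misses their deficit.

My cofactor band would be just as blind. The viral NLS is another basic patch, and might replace the motif in binding as well as import. I'd then leave a real determinant off the map. That mechanism is untested, and the evidence comes from one protein pair, but rescue can mislead even with the added signal far away.

So I'll make substitutions, with no extra NLS. Importin relies on the first, second and fourth residues of the four-residue core, so I'll change only the third, once to alanine and once to something milder. I'll image both mutants, then compare their co-immunoprecipitation with wild type and the deletion. If one stays nuclear but loses the cofactor, the motif goes on the map. If both still associate, I'll mark it unresolved, since the other basic residues could serve both functions.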